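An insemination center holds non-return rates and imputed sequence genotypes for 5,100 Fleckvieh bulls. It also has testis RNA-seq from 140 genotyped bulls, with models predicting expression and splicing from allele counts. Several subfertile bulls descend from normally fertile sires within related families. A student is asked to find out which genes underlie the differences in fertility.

**Which statistics should enter S-PrediXcan and colocalization?** Wherever recessive peaks beat additive ones, use unthresholded recessive statistics, since additive coding dilutes those signals. Test 1/0/0 and 0/0/1, keep each variant's smaller P value, and reverse 1/0/0 signs.

**Why do dosage models still work?** One haplotype can change splicing additively while lowering fertility only in homozygotes, so dosage weights and recessive statistics can both identify it.

**How trustworthy are the gene P values?** They are approximate and lack validation. Check for inflation outside peaks, and require colocalization with PP.H4 above 0.8.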